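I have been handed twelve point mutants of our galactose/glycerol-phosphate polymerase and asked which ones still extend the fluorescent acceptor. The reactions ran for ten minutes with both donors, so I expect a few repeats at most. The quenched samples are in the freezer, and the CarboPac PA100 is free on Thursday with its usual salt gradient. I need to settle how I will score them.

I should score these on a 25% polyacrylamide gel. On the column, galactose shortens retention and glycerol-phosphate lengthens it, so even five added repeats can nearly co-elute with the acceptor. I would call working mutants dead. After confirming that known short products separate on the gel, I will run samples beside unreacted acceptor, single-donor and no-acceptor controls, image the fluorescence, then stain with Alcian blue and silver. An acceptor-dependent ladder or smear distinct from those controls means extension. I will save the column for single transfers and longer polymers.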